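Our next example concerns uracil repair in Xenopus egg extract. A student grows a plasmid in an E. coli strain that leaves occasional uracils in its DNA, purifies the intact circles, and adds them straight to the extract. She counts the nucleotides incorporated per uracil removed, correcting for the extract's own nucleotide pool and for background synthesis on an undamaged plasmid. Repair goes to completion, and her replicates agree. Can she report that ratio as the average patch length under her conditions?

Ask yourselves where the DNA came from. A circle sealed with ligase in a tube is relaxed, and in egg extract that can hide most patches longer than two nucleotides. With such a substrate, you would supercoil half with gyrase and compare the two forms. But her circles came intact from bacteria, so they are already negatively supercoiled, and she never opened or resealed them. A gyrase step has nothing to correct here. She should report her average as planned, stating the plasmid, its supercoiled form and the extract concentration.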